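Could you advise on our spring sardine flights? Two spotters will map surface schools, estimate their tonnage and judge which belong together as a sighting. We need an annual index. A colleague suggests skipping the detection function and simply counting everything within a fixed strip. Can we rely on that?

It is a reasonable basis for an index if your totals support it, though I wouldn't promise better accuracy than distance sampling. In bluefin tuna flights, sightings thin out with distance while summed schools and tonnage hold roughly steady. Should sardines do likewise, a curve fitted to sightings could add fish you already counted.

Plot both sums in equal distance bands first, bootstrapping transects for intervals. If they sink, tighten the strip or model detection. If an important decline is excluded, use that range as your strip and report a relative index.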